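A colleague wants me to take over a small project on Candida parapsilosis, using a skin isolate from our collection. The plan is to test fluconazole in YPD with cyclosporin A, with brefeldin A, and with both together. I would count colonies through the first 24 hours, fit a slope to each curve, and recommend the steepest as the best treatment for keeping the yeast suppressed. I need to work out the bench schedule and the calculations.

What stands out is that sampling stops after one day, although the recommendation is about staying suppressed. In C. albicans, the cyclosporin and brefeldin pairs kill similarly at 24 h, but the cyclosporin cultures regrow by 72 h and the brefeldin cultures don't. The triple combination there is both faster and lasting, so a steep slope can precede either outcome. Two extra days cost little, and I'll add them for this species too.

I'll start triplicates near 10⁵ CFU/ml, with untreated and single-drug controls. I'll borrow the C. albicans doses of 10 µg/ml fluconazole, 1 µg/ml cyclosporin and 15 µg/ml brefeldin, and state that my ranking is for those doses.

Every flask gets sampled at 0, 24, 48 and 72 h, clear or cloudy. I'll wash the cells, resuspend them in the same volume, and plate on drug-free agar. Spreading 100 µl undiluted lets me detect 10 CFU/ml. The later samples also need a long dilution series, or regrowth will just give me lawns.

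For each flask, net kill is log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 72 h), and three logs counts as fungicidal. If the plates are blank, I'll substitute 10 CFU/ml and report a bound, which would be at least four logs from my intended inoculum. I won't call those flasks sterile.

Where there are colonies at 72 h, rebound is log₁₀(CFU/ml at 72 h) − log₁₀(lowest CFU/ml). If it exceeds the variation between replicates, I'll put the survivors and the parent into fresh drugs at the original density and doses. Renewed killing would send me to try redosing. Survivors growing while the parent dies would send me to a different partner.

My colleague can have the 24 h results as a separate measure of speed. I'll recommend the treatment with the lowest 72 h count, and if several are undetectable, I'll put them forward as equals.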